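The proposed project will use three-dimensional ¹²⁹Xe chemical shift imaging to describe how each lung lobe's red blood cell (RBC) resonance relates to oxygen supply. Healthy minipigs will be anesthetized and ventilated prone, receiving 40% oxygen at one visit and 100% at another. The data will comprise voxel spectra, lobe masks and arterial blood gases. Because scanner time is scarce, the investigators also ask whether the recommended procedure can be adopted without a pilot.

The analysis will anticipate a lower RBC shift at higher oxygen and use arterial oxygen pressure (PaO₂) as its predictor. In healthy supine pigs at 3 T, this oxygen step lowers the shift by about 2 ppm while arterial saturation remains full. A human calibration would reverse the sign, and a saturation model would predict no change.

Several provisions need no pilot. We can commit now to avoiding the human curve, measuring PaO₂, fixing inflation, and matching inspired oxygen wherever it is not the variable under test. We can also rely on comparing each lobe with itself, since lobes differ, and on the RBC-membrane separation to cancel reference drift.

The size of the response in prone minipigs and its reversibility do need checking. Its cause is not established, and one scan per visit cannot show recovery. A pilot will therefore come first.

1. With no contrast yet given, animals will be imaged at 40%, 100% and 40% oxygen in one session.
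2. The first two scans will each follow a 20-minute wait. PaO₂ will be measured before all three and must be back at baseline for the third.
3. Fitting will use a Voigt membrane component and Lorentzian gas and RBC components, initialized from the animals' averaged spectrum.
4. Gas-referenced shifts and separations will be reported for the whole lung and each lobe.

Evidence that the narrowing is mainly posterior is only suggestive, and the fall in RBC shift does not clearly differ between lobes. Regional differences in response will therefore be exploratory, and we will not convert voxel shifts into oxygen maps.

Should separation remain constant as PaO₂ rises, we will review the regional maps and withdraw the 2 ppm assumption. Should it narrow without recovering, we will investigate session length and lung changes. Should it narrow and recover, we will build a minipig calibration, testing curvature with randomly ordered intermediate levels, and proceed to the two-visit design.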